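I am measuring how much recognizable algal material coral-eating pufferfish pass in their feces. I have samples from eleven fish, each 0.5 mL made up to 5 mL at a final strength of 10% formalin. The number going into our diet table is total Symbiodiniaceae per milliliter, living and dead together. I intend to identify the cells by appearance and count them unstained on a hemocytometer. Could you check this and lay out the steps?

Your unstained count is the right measurement. Appearance becomes a poor guide when it is used to decide which cells were alive, since dead symbionts can look intact. For that question, trypan blue reportedly still separates the two groups after 10% formalin. Your table pools living and dead cells, so separating them would not change your number, and shape is all you need for identification.

1. Resuspend each sample and homogenize it for about five seconds in a fume hood. Even dispersal matters most here, because clumps make counts erratic and carry cells away on the mesh.
2. Pour the suspension through 120 µm nylon and then 20 µm nylon, collecting what runs through. If you rinse the meshes, record the added volume.
3. Mix the filtrate just before each loading, as the cells settle quickly.
4. View the chamber in brightfield with a 20× objective. Include round cells about 6–12 µm across that show organelles and a conspicuous pyrenoid or accumulation body. Use higher magnification to confirm that you are distinguishing them from debris and other algae.
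5. Take eight counts per sample, following one consistent rule for cells touching the grid lines.
6. Convert the mean to a concentration. In a standard chamber 0.1 mm deep, the mean count per 1 mm² square multiplied by 10,000 gives cells per milliliter of suspension.
7. Multiply by ten for your fixative dilution, and by any further dilution from rinsing, to obtain cells per milliliter of feces.
8. Report the mean and spread across the eleven fish, retaining zeros for any in which you find no cells. Repeated chamber counts improve each fish's estimate but do not increase your sample size.

Label the column as total recognizable Symbiodiniaceae. Fully digested cells cannot be counted, so it describes what the fish passed and may fall below what they ate.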